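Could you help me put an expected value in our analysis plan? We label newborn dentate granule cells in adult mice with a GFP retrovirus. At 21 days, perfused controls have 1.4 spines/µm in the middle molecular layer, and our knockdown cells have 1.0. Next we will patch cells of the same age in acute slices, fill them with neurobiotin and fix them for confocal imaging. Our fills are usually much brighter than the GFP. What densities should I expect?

Plan for counts about 45% lower. Brightness and the spine gains seen in sliced CA1 suggest an increase, but those gains concern unpatched neurons of another type. Young granule cells may retract spines during slicing or filling, and dye cannot reveal a lost spine.

Multiply each perfused mean by 0.56, giving about 0.78 spines/µm for controls and 0.56 for knockdown. Compare groups within each preparation, expecting their ratio to stay near 0.7. The evidence for this factor is thin, so replace it with your own filled mean divided by your perfused mean after a pilot.
</situation-free>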